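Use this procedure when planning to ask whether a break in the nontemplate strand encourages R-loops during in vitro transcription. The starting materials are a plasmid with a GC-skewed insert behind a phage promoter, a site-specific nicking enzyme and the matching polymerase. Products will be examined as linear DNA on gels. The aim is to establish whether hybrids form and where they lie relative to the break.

RNase H ordinarily erases an R-loop's sensitivity to S1 nuclease. With a nick, be prepared for it to increase cleavage, and check each construct as follows.

1. Nick the DNA efficiently and keep an unnicked portion. Molecules that escape nicking dilute the signal.
2. Linearize with the nick well off center, so that the products separate. Record the total length L and the distance n from the upstream end to the nick.
3. Prepare transcribed and untranscribed samples of both DNAs, to distinguish the effects of transcription from those of the break itself.
4. Find an S1 dose that barely cuts nicked, untranscribed DNA. Higher doses can cut opposite a bare nick.
5. Split every sample among no enzyme, RNase H, S1 and both added together. The hybrid shields the template, so expect S1 alone mainly to remove the slow smear, and the combination to break the nicked, transcribed DNA.
6. Look for a sharp band at n and a smear near L − n − h. Here h is the hybrid's extent past the nick, for which 100–200 nucleotides is a working guess.
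7. Confirm hybrid removal through loss of the S9.6 supershift. Do not infer reannealing from this or from lost bisulfite footprints, since forks and blobs can remain visible by atomic force microscopy after both signals fade.
8. Before adopting RNase H as a negative control, compare the joint digest with S1 added after several delays. If only the joint digest cuts, try completing RNase H treatment first and check whether that suffices.
9. Repeat the controls for each nick position, sequence or polymerase. Some nicks give plentiful R-loops without obvious downstream forks.

Interpret unnicked samples in the usual way. Record nicked samples that pass step 7 as free of hybrid, without labeling them restored duplex.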